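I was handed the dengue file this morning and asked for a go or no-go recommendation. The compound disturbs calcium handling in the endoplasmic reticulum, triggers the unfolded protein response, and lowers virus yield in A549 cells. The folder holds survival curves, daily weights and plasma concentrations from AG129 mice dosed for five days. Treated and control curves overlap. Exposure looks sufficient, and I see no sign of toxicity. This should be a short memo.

Normally I would call failure at good exposure a no-go, but that assumes the mice have everything the drug needs. These lack receptors for type I and II interferons, and an ER mechanism doesn't rule out needing them.

I'll request AG129 and wild-type primary macrophages, infected together and given vehicle or a nontoxic dose. Provided dengue replicates adequately in each, I'll compare log10(vehicle titer / treated titer) between strains. Suppression in both would support my no-go. Suppression in wild-type alone means I write "unresolved" and ask for receptor blockade, since the strains' backgrounds also differ.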